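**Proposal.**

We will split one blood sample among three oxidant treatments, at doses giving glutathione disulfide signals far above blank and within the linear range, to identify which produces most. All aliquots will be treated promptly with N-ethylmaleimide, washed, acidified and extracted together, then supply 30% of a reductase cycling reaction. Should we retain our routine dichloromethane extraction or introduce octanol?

**Review.** So much extract entering an enzyme assay makes me think about carryover, which can dampen a response. Thimerosal accompanying a vaccine lowers an antibody test's signal, possibly by harming its proteins, and so confounds comparisons with preservative-free material. Your reactions will indeed run at about half speed, probably from dissolved dichloromethane. Where sensitivity is limiting, three five-volume octanol extractions are preferable, since they retain about 95%.

However, you ask only for a ranking. To change it, suppression would have to differ between treatments or push them down to the blank. Your aliquots share one blood and one extraction, and their signals are strong. Halving all three leaves the largest still largest. Keep dichloromethane, subtract the blank as usual, and rank the treatments by their slopes.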